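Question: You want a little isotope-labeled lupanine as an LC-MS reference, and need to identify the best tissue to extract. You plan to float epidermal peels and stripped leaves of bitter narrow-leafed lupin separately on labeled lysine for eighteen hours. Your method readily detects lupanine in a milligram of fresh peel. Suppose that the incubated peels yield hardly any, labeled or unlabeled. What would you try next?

Model answer: Poor sensitivity is the natural suspect, but the method works on a tiny amount of fresh peel. What distinguishes these samples is their long stay outside the organ. A detached part may stop making or holding its usual products, so its final contents can understate its ability in place.

Lupin epidermis behaves this way, losing nearly its whole alkaloid stock within six hours in medium by an unknown route. Rejecting it would mean overlooking a rich source of labeled product.

I would stand whole detached leaves with their petioles in 5 mM ¹³C₆,¹⁵N₂-L-lysine, and remove the epidermis only at collection, freezing both fractions instantly. With three leaves each at 0, 6, 10, 18 and 24 hours, I would compare labeled lupanine and percent labeling, expecting at best about half of the peel's lupanine to be labeled. Before calling that tissue the producer, I would also check labeled lysine delivery and lysine decarboxylase expression in fresh fractions.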